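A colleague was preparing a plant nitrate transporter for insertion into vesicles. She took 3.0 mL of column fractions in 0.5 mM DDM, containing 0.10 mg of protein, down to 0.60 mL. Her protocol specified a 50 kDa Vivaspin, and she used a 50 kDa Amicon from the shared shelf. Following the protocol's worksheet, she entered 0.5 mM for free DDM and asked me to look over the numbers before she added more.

The entry is probably about threefold too low. Equal cutoffs do not make concentrators interchangeable, and comparing either cutoff with micelle mass settles nothing. The worksheet suits the Vivaspin's polyethersulfone membrane, which lets dilute DDM through. The Amicon's regenerated cellulose retains a substantial share.

She should recalculate with final = initial × [1 + cf × (n − 1)]. Her fold concentration, n, is five. The empirical factor cf is roughly 0.6 for this device near 0.5 mM DDM. Free detergent is then about 1.7 mM, or 1.0 µmol, where she had counted 0.3 µmol. Protein-bound DDM, usually under two grams per gram, could contribute another 0.4 µmol.

Her addition should be (target concentration × mixture volume − total amount present) / (stock concentration − target concentration). Keeping the old entry would overshoot the target.

Because the factor is only a starting estimate, she should run buffer through an identical Amicon and check that the detergent in retentate and filtrate adds up to the feed. Better still, she can assay her sample by proton NMR against 1 mM DSS, using the one-proton maltoside signal at 5.34 ppm.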